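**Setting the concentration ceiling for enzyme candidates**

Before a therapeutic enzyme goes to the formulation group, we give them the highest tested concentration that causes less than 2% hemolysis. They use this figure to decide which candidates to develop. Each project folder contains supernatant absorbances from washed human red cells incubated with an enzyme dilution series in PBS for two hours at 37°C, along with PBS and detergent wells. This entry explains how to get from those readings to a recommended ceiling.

The ceiling depends on what you call zero, and these folders lack the control needed to set it. Washed cells can lyse appreciably in plain PBS, while added protein can protect them. An enzyme may prevent background lysis and cause some of its own, so subtracting PBS can approve too high a concentration.

1. **Treat existing ceilings as provisional.** A dose that matches PBS could conceal activity up to about the size of the PBS background, which may exceed the whole 2% allowance.
2. **Repeat the series alongside bovine serum albumin (BSA).** This is the essential step, because it gives the reference cells protein protection too. Use the enzyme's buffer and match molarity at every dose. Add mass-matched wells if the molecular weights are far apart.
3. **Keep PBS and detergent wells on that plate, and take a time-zero sample.** Their supernatant hemoglobin readings show unprotected background, complete lysis and damage present before incubation.
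4. **Inspect the controls.** PBS reading above BSA disqualifies PBS as the zero. If BSA has itself climbed well above time zero, titrate it, use fresher cells or incubate for less time, since a high background obscures small effects.
5. **Score each dose against its own BSA partner.** With A as absorbance, percent hemolysis is 100 × (A_enzyme − A_BSA) / (A_detergent − A_BSA).
6. **Verify borderline failures.** The enzyme might merely protect less well than albumin. Look for a dose response, and compare with a second inert protein or an inactive mutant.
7. **Retest without carrier if BSA was added throughout.** Albumin can bind and inhibit some lytic agents, which would also inflate the ceiling.
8. **Report the highest dose below the first confirmed failure.** If none fails, give the top dose tested. List PBS separately so that colleagues can see the gap from BSA. No typical gap has been established, so old plates cannot be repaired with a standard correction.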